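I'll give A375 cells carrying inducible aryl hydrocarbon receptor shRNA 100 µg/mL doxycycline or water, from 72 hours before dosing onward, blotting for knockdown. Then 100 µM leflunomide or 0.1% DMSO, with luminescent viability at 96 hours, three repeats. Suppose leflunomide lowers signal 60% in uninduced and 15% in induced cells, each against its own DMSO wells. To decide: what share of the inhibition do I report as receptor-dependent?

I can't report a receptor-dependent share from this design. The arithmetic gives (60 − 15)/60, or 75%, but that combines the effect of knockdown with the effect of a very high doxycycline dose.

Induction usually needs roughly 0.1 to 2 µg/mL. At 100 µg/mL for seven days in total, doxycycline is expected to inhibit mitochondrial translation and substantially slow growth, and it may kill cells. Only the induced group is exposed.

Does normalising to each group's own DMSO wells deal with this? It corrects for a lower baseline signal, but not for a change in drug sensitivity. Leflunomide largely acts by slowing proliferation, so cells that are already barely dividing have little growth left to lose. That alone could shrink 60% inhibition to 15%. Its target dihydroorotate dehydrogenase also depends on the respiratory chain, so doxycycline may already be suppressing the same pathway. The blot would confirm knockdown without showing that knockdown caused the resistance.

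I'll titrate doxycycline to the lowest dose that depletes the receptor, checking that growth stays normal, and treat an inducible non-targeting hairpin line identically. A reading at the time of dosing will let me compare growth rates, and a second hairpin or a knockout will test specificity. If protection persists with receptor loss and is absent in the doxycycline-treated control line, I can estimate the share from that comparison.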